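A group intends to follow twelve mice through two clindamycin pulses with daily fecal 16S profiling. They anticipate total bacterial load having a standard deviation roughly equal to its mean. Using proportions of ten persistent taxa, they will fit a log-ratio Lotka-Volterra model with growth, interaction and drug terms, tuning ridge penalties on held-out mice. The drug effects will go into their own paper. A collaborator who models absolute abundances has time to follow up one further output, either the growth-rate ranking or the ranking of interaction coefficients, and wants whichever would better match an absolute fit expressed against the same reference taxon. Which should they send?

The sequencing registers each taxon's share of the reads, while your collaborator's model describes how abundances drive growth. Subtracting the reference taxon's equation connects the two. Each log ratio changes through a growth difference, a drug difference, and a sum of interaction differences multiplied by proportions and by total load. Your fit effectively treats that load as constant.

With a standard deviation as large as the mean, it is far from constant. Since load multiplies only the interactions, growth rates look like the protected output. But that assumes the fit can tell growth apart from interactions in the first place.

Your ten proportions sum to one. You can therefore add any constant to a taxon's growth term, subtract it from all ten interaction coefficients in that equation, and get identical predictions. An absolute fit can separate these because total load varies, letting it extrapolate toward growth in an empty gut. Proportions never show you an emptier gut. Ridge will return a unique answer, but the penalties choose the split, and held-out mice cannot distinguish splits that predict the same thing. Because the offset can differ for each taxon, it can reorder all nine growth differences. Using the same reference does not remove it.

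The interactions inherit that offset too, but with a different consequence. All ten coefficients in an equation move together, so their order survives, and the data still inform which taxa favor or suppress a given taxon most. Comparisons across equations are less secure. Load variation remains a real risk as well, particularly if clindamycin collapses the total while certain taxa dominate, distorting their coefficients. However, the part of that variation unrelated to composition acts mostly as noise around a common scale factor, which a ranking tolerates. The interactions thus retain some ordering supported by the data, whereas the growth ordering depends on a split the data cannot determine.

Send the interaction ranking as the likelier match, and tell your collaborator that it is most trustworthy within each responding taxon's equation.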